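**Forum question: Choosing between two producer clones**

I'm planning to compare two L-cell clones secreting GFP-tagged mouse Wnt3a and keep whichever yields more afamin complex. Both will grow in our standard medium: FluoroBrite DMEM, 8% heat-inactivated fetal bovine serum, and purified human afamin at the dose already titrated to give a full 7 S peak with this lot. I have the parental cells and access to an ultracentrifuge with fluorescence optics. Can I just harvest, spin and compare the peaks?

**Best answer:** Yes, go ahead with your standard medium. Serum heated at 56 °C reduces the afamin complex when the cultures depend on that serum for their afamin. Yours receive a titrated dose of purified afamin while they grow, which already covers the shortfall.

Here is the ordinary procedure.

1. Seed both clones and the parental cells at the same density, in equal volumes of one batch of medium. Harvest them after the same interval and spin out cells and debris.

2. Load the media without concentrating them or adding detergent. Run at 42,000 rpm and 20 °C, using the same fluorescence settings throughout so that signals can be compared.

3. Fit a c(s) distribution to each sample. Convert to standard conditions with s20,w = s × (η/ηw) × (1 − v̄ρw)/(1 − v̄ρ). Use the measured viscosity η and density ρ of your medium. The symbol v̄ stands for partial specific volume, and the subscript w refers to water at 20 °C.

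4. Use the parental sample to recognize background. The peak near 4.2 S belongs in that category, so don't credit either clone with making monomer on the strength of it.

5. Integrate the afamin complex near 7.0 S and the high-molecular-weight assemblies starting near 9.6 S. Express each as a fraction of the total to describe how each clone's Wnt3a is distributed. Any large assemblies are a normal form of the protein and can signal, so they are no reason to reject a clone.

6. Compare the absolute 7.0 S areas as well. Your goal is yield, and a clone that secretes more Wnt3a overall can deliver more complex even if its percentage is a little lower.

Keep the clone with the larger 7.0 S area per volume of medium, and expand it in the recipe you already use.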